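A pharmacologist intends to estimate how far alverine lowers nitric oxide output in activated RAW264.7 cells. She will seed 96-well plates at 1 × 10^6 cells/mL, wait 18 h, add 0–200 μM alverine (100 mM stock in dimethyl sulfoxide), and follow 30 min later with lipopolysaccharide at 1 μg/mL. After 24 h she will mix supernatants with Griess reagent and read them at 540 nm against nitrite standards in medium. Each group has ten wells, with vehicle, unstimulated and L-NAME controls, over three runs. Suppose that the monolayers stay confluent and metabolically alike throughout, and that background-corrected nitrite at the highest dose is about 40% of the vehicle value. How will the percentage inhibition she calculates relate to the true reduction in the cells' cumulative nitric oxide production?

Nitric oxide released by macrophages is quickly oxidized to nitrite and nitrate, which accumulate in the medium. Griess reagent detects the nitrite. Under the same culture conditions, this makes up a roughly constant share of the total, so that share cancels when treated wells are divided by vehicle wells.

A 24 h exposure to 200 μM alverine raises the question of whether nitrite fell simply because cells died. To explain this result, more than half of the producing cells would have to be lost or disabled for much of the incubation. Here the monolayers remain confluent and metabolically alike throughout, so comparable living populations are being compared. The dimethyl sulfoxide reaches only 0.2% and is accounted for by the vehicle control.

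Her calculated inhibition at the highest dose will be 100 × (1 − 0.40), or about 60%, and this should closely match the true reduction in cumulative nitric oxide production over the 24 h. Nitrite understates the absolute amount of nitric oxide made, but preserves the percentage change.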